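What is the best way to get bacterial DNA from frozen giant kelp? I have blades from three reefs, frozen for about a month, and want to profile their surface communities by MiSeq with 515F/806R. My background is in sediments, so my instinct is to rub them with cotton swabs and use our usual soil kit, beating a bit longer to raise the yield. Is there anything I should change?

Wash the bacteria off and extract them without beads. Shake thawed pieces in sterile phosphate-buffered saline with 1% BFR Peroxyvir detergent–enzyme cleaner (two hours, 25 °C, 180 rpm). Spin for 15 minutes at 300 × g, discard the debris, and pellet the remaining cells for 10 minutes at 10,000 × g. Rubbing releases chloroplast DNA that your primers amplify, and bead-beating can worsen this. Try QIAamp Fast DNA Stool and accept low yields, since removing kelp's inhibitors counts for more. This is not widely validated, so check chloroplast reads on triplicates first.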